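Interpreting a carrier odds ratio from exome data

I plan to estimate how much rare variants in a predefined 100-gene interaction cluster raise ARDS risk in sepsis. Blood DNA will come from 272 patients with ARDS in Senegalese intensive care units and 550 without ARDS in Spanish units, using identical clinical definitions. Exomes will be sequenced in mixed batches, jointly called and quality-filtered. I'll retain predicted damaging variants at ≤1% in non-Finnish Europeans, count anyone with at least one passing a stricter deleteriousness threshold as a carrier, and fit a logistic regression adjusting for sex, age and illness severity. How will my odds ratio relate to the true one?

Let's imagine we get a striking odds ratio that later proves false, although batches were mixed, calling was joint and quality metrics looked clean. Those controls tell us the genotypes are real. They can't tell us whether "rare" means the same thing in both groups, so we walk back to the frequency filter.

Our Spanish controls resemble the non-Finnish European reference, so their common variants are removed. But a variant at 5% in Senegal and nearly absent from Europe passes straight through. West African genomes also carry more rare variants overall. The stricter deleteriousness threshold trims this excess without removing it, because many predicted damaging variants are tolerated.

How much would it take to matter? As a rough illustration, if 30% of Spanish patients are carriers and ancestry doubles the mean qualifying count, about 51% of Senegalese patients will be. That gives an odds ratio near 2.4 with no effect on ARDS. Across 100 genes, a difference of that order is quite plausible.

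Can we adjust it away? Sex, age and severity don't capture ancestry, and principal components would almost perfectly separate cases from controls, leaving essentially nothing to compare.

So we should expect an odds ratio biased upwards, probably substantially, and above one even if the true value is one. We need Senegalese sepsis controls without ARDS from the same units, or Spanish cases, analysed within each population with ancestry adjustment. We should also filter on maximum frequency across populations, including West Africans, and check synonymous burden, though neither rescues the present comparison.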